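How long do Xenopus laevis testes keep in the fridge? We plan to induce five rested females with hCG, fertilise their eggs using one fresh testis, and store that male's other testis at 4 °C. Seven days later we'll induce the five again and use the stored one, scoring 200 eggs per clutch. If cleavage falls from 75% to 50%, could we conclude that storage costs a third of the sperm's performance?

Best answer: Variation between males is the obvious objection, but both your testes come from one animal.

Your test material, though, is a first collection in one arm and a repeat collection in the other. A living source can deliver the same amount twice without delivering the same quality, and any change gets charged to the treatment. Here stored sperm meets only second clutches, so you would probably overstate the damage from storage.

Rested females re-induced after seven days lay about as many eggs as before, but plan on only two-thirds of the earlier cleavage proportion. That drop is unexplained and less certain than the steady yield, yet it could account for your whole result. On the second day, split each clutch between stored and fresh sperm at matched concentrations. Use several males for each, since they will now be different animals, and judge storage by the difference within clutches.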